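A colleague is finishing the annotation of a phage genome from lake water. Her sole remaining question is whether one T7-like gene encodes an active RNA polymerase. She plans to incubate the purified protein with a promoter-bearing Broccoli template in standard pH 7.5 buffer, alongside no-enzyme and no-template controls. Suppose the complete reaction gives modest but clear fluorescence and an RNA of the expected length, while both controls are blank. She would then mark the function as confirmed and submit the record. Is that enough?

Yes, her plan answers her question.

The choice of pH becomes a problem when mined polymerases are being ranked, or discarded for weak performance. Some relatives of T7 and SP6 give about two to six times as much short-aptamer fluorescence at pH 6.5 as at 7.5, with most of the difference lost by 7. A screen in standard buffer understates those enzymes. For that kind of selection, unless the process dictates the pH, each candidate should be assayed at both 6.5 and 7.5 and judged on its stronger signal.

She, however, wants only a yes or no on activity. RNA of the expected length, appearing only when both protein and template are present, supplies the yes. The modest brightness does not weaken it, because she is making no claim about the enzyme's best performance or its standing against T7. Even a sixfold stronger reading at another pH would leave the annotation exactly the same.

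She should run the assay at pH 7.5 as planned and, given that outcome, submit the gene as an active RNA polymerase.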